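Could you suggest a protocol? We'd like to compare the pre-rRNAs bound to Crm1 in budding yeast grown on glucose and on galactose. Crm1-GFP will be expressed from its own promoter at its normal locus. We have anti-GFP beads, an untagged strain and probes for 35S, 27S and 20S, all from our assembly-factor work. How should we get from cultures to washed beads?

Spurious binding from overexpression is what people usually ask about, but your native promoter takes care of that.

What catches my eye is that a temporary attachment has to last through an extraction. Treatments that release material also act on whatever is exposed or loosely held, and the resulting shortage looks natural. Heart tissue cultured without serum can seem exhausted after an enzymatic harvest, probably because the enzyme also takes away the coating that new cells crawl on.

For you, the attachment at risk joins Crm1 to the pre-ribosome. Lose it, and both sugars will give blank lanes, hiding any difference. The standard Tris/acetate/magnesium/Triton buffer can do just that, even to 35S, however well it works for your assembly factors. The responsible ingredient hasn't been identified, so follow this recipe in full.

Make 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors. Chill cells for five minutes with 0.1 mg/ml cycloheximide, and keep it present while breaking them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA and 1 mM DTT. Mix 250 µl of cleared extract (15 A260 units) with 500 µl of the phosphate buffer, with NP-40 Alternative at 0.2% final. Bind for two hours at 4°C, then wash four times in phosphate buffer with the same detergent. You should recover all three precursors without supplying Ran.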